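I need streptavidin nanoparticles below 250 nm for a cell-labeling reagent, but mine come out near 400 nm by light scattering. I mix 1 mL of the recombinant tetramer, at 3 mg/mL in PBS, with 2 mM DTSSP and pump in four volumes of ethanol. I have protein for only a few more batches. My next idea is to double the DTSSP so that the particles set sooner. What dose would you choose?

I would use none until the particles have formed. DTSSP present during ethanol addition can make them larger as its dose rises, probably by making temporary contacts between crowded clusters permanent. Doubling it could take you further from your target.

Pump 4 mL of absolute ethanol into the protein alone at 1 mL/min, stirring at 600 rpm at room temperature. Spin at 15,000 × g for 15 minutes and sonicate the pellet into 1 mL of PBS. Only now add DTSSP to 5 mM, and stir for an hour at 4 °C. Quench for 15 minutes with 30 mM Tris, pH 7.4. Spin at 20,000 × g for 30 minutes at 4 °C and sonicate into buffer.

Roughly 200 nm is a reasonable hope, but the evidence covers only one protein. Size the product beside your present material in the same buffer, and assay how much protein you recover. If the unfixed cores dissolve in PBS, restore only the smallest early dose that keeps them intact.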